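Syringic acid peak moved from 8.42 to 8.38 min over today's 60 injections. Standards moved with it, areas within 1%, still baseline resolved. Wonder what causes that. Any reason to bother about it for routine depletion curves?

No, there's no reason to bother. A shift of 0.04 min is about 2.4 seconds, or 0.5%, which is ordinary drift over 60 injections. The standards moved with the samples, the areas held and the peak is still resolved, so your depletion curves are fine to use as they are.

The usual causes, likeliest first, are these:

- The column warmed slightly during the day. Reversed-phase retention typically falls by 1 to 2% per degree Celsius, so less than a degree would do it.
- The mobile phase changed a little through evaporation or pump proportioning. Syringic acid is sensitive to the organic fraction, and also to pH if you run near its pKa of about 4.3.
- The column was still settling, or picked up a little material from the culture samples, which can shorten retention slightly.

You don't need to work out which it was. If you're curious, look at the first standard in your next run. A return to about 8.42 min suggests temperature or mobile phase, while a steady decline over several days, even with fresh eluent, suggests the column.

It would deserve attention if the drift grew to around 2% within a sequence, check standards fell outside your usual tolerance, or resolution dropped below about 1.5. In that case, make fresh mobile phase and check the column temperature first. If you also see tailing or rising pressure, wash the column and replace the guard.

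For now, keep running a check standard every 10 to 15 injections, and make sure the software's identification window allows about 0.2 min either side, neighboring peaks permitting. That stops a slightly shifted peak from being reported as zero and looking like complete depletion.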